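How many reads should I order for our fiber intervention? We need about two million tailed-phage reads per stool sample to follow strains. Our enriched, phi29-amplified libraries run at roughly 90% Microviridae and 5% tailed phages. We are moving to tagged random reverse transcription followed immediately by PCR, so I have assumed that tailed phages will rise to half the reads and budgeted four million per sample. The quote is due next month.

Budget on the assumption that Microviridae will stay at least as dominant. Your new protocol recovers single-stranded DNA without a second-strand step. The likely reason is that reverse transcriptase copies those genomes while double-stranded ones remain closed, and unremoved tagged primer then primes the return strand in PCR.

The depth you need is the target read count divided by the target fraction. At 5%, that is 2 million / 0.05 = 40 million reads, ten times your budget. If tailed phages slip to 2%, you need 100 million.

Reports from different groups conflict, so run a shallow pilot before signing. Prepare a few participants' extracts both ways, map to your assemblies plus a gut virus catalog, and compare within each person. Put a fraction from the low end of that pilot into the formula.

Reconsider the switch too, since phi29 may give the longer contigs that help with strain tracking. If Microviridae persist, you still will not know their real abundance. That takes an independent measurement, such as quantitative PCR on unamplified extract.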